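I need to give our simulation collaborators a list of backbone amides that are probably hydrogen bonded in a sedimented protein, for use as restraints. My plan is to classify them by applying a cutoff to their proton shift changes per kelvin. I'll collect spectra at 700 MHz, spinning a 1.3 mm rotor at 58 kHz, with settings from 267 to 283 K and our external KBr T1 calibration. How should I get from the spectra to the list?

The cutoff is per kelvin, so every classification depends on a span supplied by one thermometer. In this setup, T1 can match the settings yet give a span half again as large as the KBr shift's, with temperatures about 10 K apart. An overstated span would flatten my coefficients and make extra amides look bonded. Experience differs among labs, so I'll test our probe first.

After anchoring the shift at a known temperature independently of T1, I'll take paired readings at three equilibrated settings, spinning slowly and at 58 kHz, then repeat the first for drift. If both the absolute values and the spans agree well enough, I'll keep our scale.

Otherwise, I'll recheck referencing and T1 fits, then measure neat methanol with matching probe, settings, speed and gas flow. Kelvin temperatures follow from 409.0 − 36.54Δ − 21.85Δ², where Δ is the hydroxyl–methyl splitting in ppm. I'll provisionally classify using the span it backs and tell our collaborators about the discrepancy. If no two agree, I'll send coefficient ranges and restrain only amides that pass on every scale.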